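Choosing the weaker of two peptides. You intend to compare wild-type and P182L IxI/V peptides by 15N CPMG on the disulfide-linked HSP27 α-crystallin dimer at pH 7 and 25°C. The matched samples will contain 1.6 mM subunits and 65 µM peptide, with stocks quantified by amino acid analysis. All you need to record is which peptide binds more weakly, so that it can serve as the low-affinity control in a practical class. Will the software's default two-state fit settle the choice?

Yes, it will. The default gives free and bound protein the same R2, which becomes a problem when you need an absolute affinity for this domain. The fitted Kd then lands about tenfold above the titration value, however good the curves look. That situation calls for a titration and, if peaks stay weak near saturation, a fit with the bound population fixed and the bound R2 free.

You need only an order. For these two peptides, CPMG and titration give similar differences in binding free energy, so they identify the same weaker binder. Proceed as usual.

1. Record both samples with the same temperature calibration, relaxation delay and pulsing frequencies, preferably at two fields. Repeat a few frequencies to measure the noise.
2. Calculate each effective relaxation rate as ln(I0/I)/T, where I0 is the reference intensity and T is the delay.
3. Select well-resolved groove residues that show dispersion, using the same set for both peptides where possible.
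4. Fit each peptide separately with equal R2 values, sharing the exchange rate and bound fraction, pB, across residues.
5. Check that the residuals show no trend and that pB is well defined. If it trades off against the shift differences, add residues with larger shifts or data from another field.
6. Calculate an apparent Kd = (1 − pB)(L − pB·P)/pB, where P and L are the total subunit and peptide concentrations. In matched samples, the smaller pB corresponds to the larger Kd.
7. Confirm that the difference between the peptides exceeds the fitting uncertainty, and collect more scans if it does not.

There is no need to add a titration or alter the relaxation model for this decision. Take the peptide with the larger apparent Kd as your low-affinity control.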